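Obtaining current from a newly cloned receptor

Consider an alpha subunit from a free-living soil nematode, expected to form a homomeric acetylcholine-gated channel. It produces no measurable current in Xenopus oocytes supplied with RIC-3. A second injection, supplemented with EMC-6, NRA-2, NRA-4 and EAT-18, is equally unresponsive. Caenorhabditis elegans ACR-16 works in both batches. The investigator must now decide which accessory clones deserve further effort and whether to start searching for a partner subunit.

A quick verdict that all four proteins are useless could discard the very one that makes this channel work. In oocytes, a helper's benefit can disappear when other helpers are present, even if each is effective separately. A negative mixture is evidence about that mixture alone.

Before seeking another subunit, return to receptor plus RIC-3 and supplement it with one candidate per group. Begin with NRA-2, NRA-4 and EMC-6, keeping the NRA proteins apart despite their reported partnership. EAT-18 is less promising. Deliver 12.5 ng of each transcript in 50 nL, and retain the baseline and positive controls. Challenge 12 to 15 oocytes per group with 100 µM acetylcholine in the same session, and follow them for at least three days, since rescued currents may be small and slow to develop.

The strongest single supplement, once reproduced in a fresh batch, becomes the standard that any larger mixture must surpass. Pairs are the next resort if none works. Because this behaviour is documented chiefly for one receptor, the best helper must be determined for each new clone.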